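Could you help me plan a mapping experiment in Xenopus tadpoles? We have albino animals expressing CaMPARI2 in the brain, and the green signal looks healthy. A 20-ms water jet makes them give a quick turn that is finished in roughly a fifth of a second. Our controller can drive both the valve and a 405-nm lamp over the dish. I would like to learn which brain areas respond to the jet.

Spend your first animals on finding the right gap between jet and light. I would expect it to be around 500-750 ms, although the turn is long over by then. CaMPARI2 seems to reach its most convertible state well after a brief burst, so chasing the movement with the lamp risks faint, uneven maps. That range comes from zebrafish, and not every lab finds the same, so it needs testing in tadpoles.

1. Name a few areas that should respond, such as the lateral line nuclei.
2. Assign about ten animals to each of four onsets: 250, 500, 750 and 1,000 ms.
3. Deliver about 100 jets, 45 s apart, each followed by a 250-ms flash. Measure the irradiance, taking 1.1 W/cm² as a starting value.
4. Include controls whose flashes end exactly as the jets start, and confirm that they turn equally often.
5. For each area and animal, divide the red/green ratio by that area's control median and take log2.

Adopt the onset that labels your named areas strongly and reproducibly. If they stay dim, reconsider the timing before turning up the lamp.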